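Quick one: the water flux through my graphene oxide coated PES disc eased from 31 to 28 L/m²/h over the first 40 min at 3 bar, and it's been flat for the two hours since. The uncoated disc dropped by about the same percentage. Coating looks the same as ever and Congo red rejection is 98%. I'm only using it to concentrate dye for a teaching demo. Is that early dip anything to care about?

No, that's normal settling, and the disc is fine for your demo. A drop of about 10% that then levels off is typical of a polymer membrane compacting under pressure. Your uncoated disc did the same, which points to the PES support, and two hours of flat flux with 98% rejection says the coating is doing its job.

Use 28 L/m²/h as your working figure. If you want steady readings in front of the class, run water through at 3 bar for about 40 minutes beforehand. Some of the compaction can relax once the pressure is off, so a small repeat of the dip on another day is also normal.

For timing, that flux gives 2.8 mL per hour for each square centimetre of exposed membrane. A typical 47 mm disc with around 13 cm² exposed would pass roughly 36 mL an hour, so taking 30 mL down to 15 mL needs about 25 minutes. Allow a little extra, because flux usually eases as the dye concentrates. Keep it stirred if your cell allows, and stop while there's still liquid over the disc.

Congo red is so intense that a strong feed looks much the same after concentrating, so start with a fairly pale solution and save some to show beside the concentrate and permeate. Afterwards, rinse gently with DI water and keep the disc wet, ideally still mounted, ready for the next class.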